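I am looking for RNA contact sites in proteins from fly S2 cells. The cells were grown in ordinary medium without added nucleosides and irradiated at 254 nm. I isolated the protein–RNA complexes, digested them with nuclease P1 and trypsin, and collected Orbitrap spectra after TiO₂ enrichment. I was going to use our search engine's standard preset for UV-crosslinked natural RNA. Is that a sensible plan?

Taking a standard adduct list is the usual approach, and its flaw is that unlisted products go unnoticed. That matters when 4-thiouridine RNA undergoes UVA crosslinking, P1 digestion and TiO₂ enrichment, because the leading adduct can be an unexpected diphosphate that has lost H₂S (+385.9916 Da).

Your RNA, however, was unlabelled and irradiated at 254 nm, so no 4-thiouridine label is involved. Go ahead with the natural RNA preset, select P1 as the nuclease, filter at 1% false discovery rate and inspect the fragments supporting each site.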